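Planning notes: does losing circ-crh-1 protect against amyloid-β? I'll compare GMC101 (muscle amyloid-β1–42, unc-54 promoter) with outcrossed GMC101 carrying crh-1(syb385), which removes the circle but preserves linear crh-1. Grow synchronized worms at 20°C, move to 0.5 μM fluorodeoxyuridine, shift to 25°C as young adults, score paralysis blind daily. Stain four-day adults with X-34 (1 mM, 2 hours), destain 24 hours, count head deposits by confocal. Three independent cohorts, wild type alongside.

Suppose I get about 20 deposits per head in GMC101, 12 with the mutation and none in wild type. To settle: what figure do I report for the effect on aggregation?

We go from 20 deposits to 12, so let's ask whether anything besides amyloid could account for those eight. X-34 binds fibrillar deposits, and the empty wild-type heads argue against autofluorescence or retained dye being counted. Wild type cannot tell us whether both transgenic strains take up dye equally, though. To explain the difference, the mutant would have to stain so poorly that two in five deposits fell below detection. With two hours at 1 mM, that seems unlikely. If the parental worms are sicker and feed less, or their worst cases die before imaging, we would tend to understate the protection.

Next, could we have the same amount of amyloid in fewer, larger deposits? Each would need to hold roughly 1.7 times as much on average. Nothing here suggests that, and it should be apparent in the confocal stacks we already have.

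Finally, the mutation might lower amyloid-β production from the unc-54 promoter. Preserving linear crh-1 makes a general change in CREB-dependent transcription less likely, without excluding an effect on the transgene. That would change why there are fewer deposits, while leaving the count valid. We would measure transgene RNA and total amyloid-β before claiming a direct effect on assembly.

We report about 40% fewer X-34-positive deposits per head, calculated as (20 − 12)/20, in worms stained as four-day adults. Alongside it we give the counts of 20, 12 and zero, and a confidence interval reflecting the three cohorts. That figure describes deposit number, and the paralysis curves will tell us whether the worms are also functionally protected.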